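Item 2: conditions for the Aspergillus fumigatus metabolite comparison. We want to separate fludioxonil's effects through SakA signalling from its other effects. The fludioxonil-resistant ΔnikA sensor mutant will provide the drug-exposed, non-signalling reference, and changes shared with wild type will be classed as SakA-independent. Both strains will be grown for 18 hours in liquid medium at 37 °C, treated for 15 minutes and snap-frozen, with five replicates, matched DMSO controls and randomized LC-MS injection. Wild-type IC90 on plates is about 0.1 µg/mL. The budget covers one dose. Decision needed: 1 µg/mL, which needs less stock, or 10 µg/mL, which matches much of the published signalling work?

Your subtraction works only if SakA responds to the drug in wild type and stays quiet in ΔnikA, so the dose should be judged on that. The saving in stock is trivial, and matching other work helps only if the reference strain remains a valid reference.

Resistance tells you that the mutant grows in fludioxonil, which is a weaker statement than saying it doesn't signal. NikA is one input to the pathway, and the downstream kinases are still present and can respond to other stresses. At 10 µg/mL, about a hundred times the plate IC90 and well above the compound's solubility in pure water, there is a real risk that membrane or metabolic stress activates SakA by another route. The resulting changes would then appear in both strains and be classed as SakA-independent, which is exactly the error you need to avoid. Replication, DMSO controls and randomized injection would not reveal it.

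The opposing risk is that 1 µg/mL does too little. Plate inhibition doesn't translate directly to an 18-hour liquid culture, where biomass can soak up a hydrophobic drug. Still, a tenfold margin is reasonable, and this pathway responds within minutes, so I would expect signalling by your harvest time. You may miss side effects that need high concentrations, but those matter less to how the drug acts near its inhibitory dose. Baseline differences between the strains are handled by comparing each with its own solvent control.

The lower dose makes a silent reference more likely without guaranteeing it, and that is worth one blot before you spend the LC-MS budget.

I would minute 1 µg/mL, subject to a phospho-SakA blot of both strains, with drug or DMSO, under the exact culture and 15-minute treatment conditions. If only wild type responds, proceed. If the mutant also responds, lower the dose until the strains separate, and if wild type fails to respond, raise it modestly. Should no dose separate them, use ΔsakA as the reference instead.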